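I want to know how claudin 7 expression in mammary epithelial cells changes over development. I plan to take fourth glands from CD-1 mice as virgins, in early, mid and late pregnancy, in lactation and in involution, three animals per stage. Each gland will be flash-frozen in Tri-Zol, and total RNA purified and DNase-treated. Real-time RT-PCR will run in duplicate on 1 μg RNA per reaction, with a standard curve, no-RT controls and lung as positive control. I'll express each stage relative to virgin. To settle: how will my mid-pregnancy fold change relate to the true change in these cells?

The assay measures claudin 7 message per microgram of whole-gland RNA. That quantity is approximately the expression level in epithelial cells multiplied by the share of the gland's RNA that those cells supply, since fat and stroma contribute little claudin 7. A fold change therefore reflects the cells themselves only if their share stays steady.

It is far from steady here. The virgin gland is mostly fat pad with a sparse ductal tree, and the fourth gland also contains an RNA-rich lymph node unless this is removed. By mid-pregnancy, side branching and alveolar budding have greatly expanded the epithelium. As a rough illustration, a rise in epithelial share from 10% to 50% would give a fivefold increase with no change in the cells. A shift of several-fold or more is plausible, enough to create the entire apparent induction. The standard curve, no-RT controls and lung sample cannot reveal this, and a general housekeeping gene would not correct it because stromal cells express that too.

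A second concern is dilution by milk protein transcripts, which lowers other messages per microgram of RNA. This matters in late pregnancy and especially lactation, but at mid-pregnancy it is unlikely to offset the epithelial expansion.

The mid-pregnancy fold change will therefore most likely overstate the true change in epithelial cells, and could show a substantial rise even if expression per cell is constant. Claudin 7 should be normalized to a luminal epithelial transcript measured in the same RNA, such as keratin 19, with keratin 8 or 18 as a check on that marker's stability. The lymph node should be removed consistently. A flat claudin 7 to keratin ratio would indicate more epithelium with little change in expression, and sorted epithelial cells or in situ hybridization could confirm that reading.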